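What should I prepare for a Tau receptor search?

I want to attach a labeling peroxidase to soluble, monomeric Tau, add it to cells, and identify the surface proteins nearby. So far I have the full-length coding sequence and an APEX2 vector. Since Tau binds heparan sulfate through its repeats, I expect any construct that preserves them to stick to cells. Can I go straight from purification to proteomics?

Run a cell-binding comparison first, and make the C-terminal fusion your default. Preserving the repeats is not enough. With APEX2 on its N-terminus, Tau can lose all detectable surface binding, probably because a binding region there becomes inaccessible. In proteomics, that failure looks just like having no receptor, and raising the dose may not help.

Make both orientations plus free enzyme. Give an easily grown line equal molar amounts of each, at doses below, at and above 200 nM, for 30 minutes at 4 °C in serum-free medium. Wash cold, then immunoblot bound protein and inputs together.

Plot fusion signal minus free enzyme signal against dose, and take forward the construct with an upward curve. If one fails, suspect the tag's position. If both fail, see whether untagged Tau binds. Only then label with biotin-phenol and peroxide, keeping free enzyme as the reference and confirming hits independently.

Support for this rule is limited to APEX2 and full-length monomer on one line, so redo the comparison if you change the tag or use fibrils.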